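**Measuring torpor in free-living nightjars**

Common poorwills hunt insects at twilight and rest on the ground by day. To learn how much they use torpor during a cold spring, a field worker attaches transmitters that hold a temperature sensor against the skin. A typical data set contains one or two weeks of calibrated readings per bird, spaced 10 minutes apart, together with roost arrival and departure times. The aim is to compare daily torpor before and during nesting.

Any torpor threshold depends on a reference for the warm animal. The modal temperature is unsuitable when birds remain cold for days, because it then describes torpor itself. The dusk reading is suitable only if traces show a dependable warm plateau before departure, since activity does not guarantee a warm skin reading. A depressed reference shortens measured torpor, especially in the heaviest users.

An alternative, borrowed from bat research, finds warm readings wherever they fall. Gather one bird's valid readings over its whole tracking period and calculate:

**Threshold = 80th percentile of skin temperature − 3°C**

A percentile of 38°C thus yields 35°C. A bout consists of two or more consecutive readings beneath this value. Delimit days by the final arrival at the roost and the following departure, substituting midnight boundaries when the bird stays put overnight. Reject days with more than 60 minutes unrecorded. For the rest, sum bout durations and record the minimum temperature, which is independent of the threshold.

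The essential step is to verify the reference. A bird that is warm for less than about a fifth of its record will have an 80th percentile below its warm range. Graph every trace with both lines, and compare thresholds between nesting and pre-nesting birds. Implausibly low thresholds, such as those below 30°C, and prolonged cold periods classified as normal both indicate failure.

Reasonable, though untested, precautions are to retain these birds with durations given as lower bounds, and to repeat the analysis with a higher percentile, with alternative margins and with those birds removed. Check also that daily minima support the same conclusion. A record containing no warmth is beyond the reach of any percentile.

Neither constant has been physiologically validated, and their suitability for birds should not be assumed. Skin may depart from core temperature by several degrees, so confirmation requires simultaneous measurement of core temperature or metabolism.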